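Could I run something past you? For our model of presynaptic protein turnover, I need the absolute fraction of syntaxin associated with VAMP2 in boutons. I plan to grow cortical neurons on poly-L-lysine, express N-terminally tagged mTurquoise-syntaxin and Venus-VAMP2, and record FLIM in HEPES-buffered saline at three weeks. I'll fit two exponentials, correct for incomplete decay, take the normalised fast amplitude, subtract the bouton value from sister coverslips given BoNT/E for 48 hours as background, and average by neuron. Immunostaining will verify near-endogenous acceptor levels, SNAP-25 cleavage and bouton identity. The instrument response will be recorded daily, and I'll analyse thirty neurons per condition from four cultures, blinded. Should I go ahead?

What matters here is whether the fast amplitude counts every associated syntaxin molecule. Incomplete decay and instrument drift are already covered, and amplitude is the appropriate weighting for a molecular fraction. Tagged syntaxin must behave like the native protein, which is an assumption, but a tolerable one at modest expression.

The harder problem is that a donor only reports association when its partner carries a working Venus. These neurons still make their own VAMP2. If tagged and endogenous protein are about equally abundant, roughly half the complexes will contain an unlabelled partner and contribute to the slow component, just like free syntaxin. Immature Venus increases that loss. Your immunostaining could therefore confirm exactly the intended expression while the estimate is roughly twofold too low or worse. Subtracting a background cannot repair this proportional error. Syntaxin's long N-terminal region may also hold some donors beyond FRET range, hiding further complexes.

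I also doubt that BoNT/E defines zero association. It cleaves SNAP-25, leaving syntaxin and VAMP2 intact. Forty-eight hours should allow much of the initially protected complex to turn over, but binary contacts and partial assemblies with truncated SNAP-25 could persist. Confirming cleavage does not exclude them. The subtraction therefore measures toxin-sensitive association and could remove some of what your model needs. Some baseline is still necessary, because membrane crowding and the donor's own non-single-exponential decay can both produce a fast component.

I would go ahead with two changes. First, measure the tagged share of VAMP2 in the imaged boutons and divide the background-corrected amplitude by that share and an estimated Venus maturation fraction. Second, take the background from a Venus-VAMP2 variant that cannot bind syntaxin, matched for localisation and density. I am confident that the present plan risks a substantial underestimate, and even the corrected value is probably a lower bound because of tag geometry.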